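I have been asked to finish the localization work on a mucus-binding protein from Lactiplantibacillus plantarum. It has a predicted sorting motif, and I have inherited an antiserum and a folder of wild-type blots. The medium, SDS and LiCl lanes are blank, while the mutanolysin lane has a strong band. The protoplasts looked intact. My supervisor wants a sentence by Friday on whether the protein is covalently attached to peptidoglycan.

Digesting the wall frees tightly bound and trapped proteins along with covalently linked ones, and washes break only some non-covalent contacts. I could therefore get these very blots from cells with no sortase. Intact protoplasts only argue against lysis.

What I need most is a sorting-motif mutant or a strain lacking every sortase, plus a target deletion to check the antiserum. From each strain and the parent, I will collect medium and treat separate aliquots with buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), or mutanolysin in 0.5 M sucrose with protease inhibitors. I will load equal cell equivalents and confirm that the washes remove a known non-covalent binder.

If the mutation moves signal into the medium or washes, I can report motif-dependent or sortase-dependent anchoring. If nothing moves, I will need SDS-boiled purified walls or mass spectrometry of the linked peptide.

Friday's sentence will say that the protein is tightly wall-associated, consistent with sortase anchoring, although strong non-covalent binding remains possible.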